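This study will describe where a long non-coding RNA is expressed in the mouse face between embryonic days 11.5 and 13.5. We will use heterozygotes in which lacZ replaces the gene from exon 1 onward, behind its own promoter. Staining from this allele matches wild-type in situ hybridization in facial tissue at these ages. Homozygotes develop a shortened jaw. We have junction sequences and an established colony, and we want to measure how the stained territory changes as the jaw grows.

A hasty assessment would reject this line because its replacement starts in exon 1, and would waste months rebuilding a working reporter. Such replacements can produce a phenotype yet fail to report despite an intact promoter. The near-complete Hotair allele has that defect, while the allele starting in exon 2 is faithful. The direct evidence is limited to that locus, however, and the concern applies to designs that are untested or match a failed reporter.

Our allele already agrees with endogenous RNA in the relevant tissue at the relevant ages. That agreement validates it, which the shortened jaw alone could never do. We will therefore use the standard analysis.

1. We will check the junction sequences against the allele record and confirm that every reference image comes from this line.

2. Before finalizing score sheets, we will check our reagents on about five heterozygotes near day 12.5. We will stain them for up to 24 hours with wild-type littermates and a proven lacZ line, then fix the staining time for the series.

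3. We will compare the pilot with the existing stage-matched hybridization images. Any batch whose positive control fails will be repeated. We would question the allele only if heterozygotes were blank despite a working control and detectable wild-type RNA, and would then map by hybridization.

4. At each age, we will score every facial region, allowing absence of specific staining as an outcome. Regions lacking both stain and RNA will be recorded as negative at that age and examined at the others.

5. We will divide stained area by total jaw area in matched sections and summarize this fraction by age, treating each embryo as one observation.

We will interpret specific staining as the gene's expression domain. No exon 2 allele is needed, because this line provides both a full deletion and a validated reporter.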